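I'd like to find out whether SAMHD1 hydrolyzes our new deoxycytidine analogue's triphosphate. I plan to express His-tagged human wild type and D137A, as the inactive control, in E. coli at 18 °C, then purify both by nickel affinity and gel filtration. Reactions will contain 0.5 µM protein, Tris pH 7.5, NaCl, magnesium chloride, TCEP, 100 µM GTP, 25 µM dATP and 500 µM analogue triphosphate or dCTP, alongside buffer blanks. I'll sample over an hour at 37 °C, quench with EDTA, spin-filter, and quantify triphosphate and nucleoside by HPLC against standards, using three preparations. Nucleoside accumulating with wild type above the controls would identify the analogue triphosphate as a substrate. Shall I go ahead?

Nucleoside could appear in these reactions without SAMHD1 making it. Bacterial phosphatases carried through purification could remove the phosphates one at a time, and the analogue stock could contain nucleoside or decompose at 37 °C. However, the buffer blanks cover the stock, while identically purified D137A should carry much the same contaminants. That mutation disables the guanine-specific allosteric site, preventing activation, so it is a reasonable inactive control. Stepwise dephosphorylation would also tend to produce diphosphate and monophosphate, whereas SAMHD1 releases the nucleoside directly.

A real substrate might be missed if the enzyme never assembled into its active tetramer. Here GTP supplies the first allosteric site and dATP the second, so the analogue need not be an activator. The dATP will itself be hydrolyzed, but activated tetramers tend to persist after free activator falls, and the early samples should precede serious depletion. The resulting deoxyadenosine cannot exceed 25 µM and should normally separate from a cytosine nucleoside. Meanwhile, dCTP shows whether each preparation is active.

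The product could also disappear before measurement. Contaminating cytidine deaminase could convert it to the uracil form, although substantial carryover through two columns is unlikely. A small, polar nucleoside should pass through the spin filter, and 0.5 µM protein could retain very little. Because both substrate and product are quantified against standards, any important loss would show as triphosphate consumed without matching nucleoside. EDTA removes the magnesium needed for turnover, and filtration then removes the enzyme, so continued reaction in the autosampler is improbable.

None of these risks justifies altering the design, so go ahead as planned. Time-dependent nucleoside formation above both controls would identify the analogue triphosphate as a substrate with high confidence.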